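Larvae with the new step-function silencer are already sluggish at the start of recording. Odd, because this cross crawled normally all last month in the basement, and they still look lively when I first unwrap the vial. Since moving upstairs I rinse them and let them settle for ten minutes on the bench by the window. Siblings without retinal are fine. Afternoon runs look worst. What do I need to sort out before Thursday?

Window light is almost certainly switching the silencer on while the larvae settle. Step-function opsins accumulate dim light and stay active for minutes, which fits the retinal dependence and worse afternoons.

1. Rinse and settle larvae away from the window under dim red light, and carry them covered. Record in infrared, shielding monitors too.
2. Before Thursday, split one retinal-fed vial between ten minutes at the window uncovered and ten minutes there under foil, including no-retinal siblings. Only the uncovered retinal group should slow.
3. If covered larvae also slow, check the rinsing light, arena illumination and bench temperature, or return to the basement.
4. Confirm that your intended light pulse still silences them.

Keep unexposed vials wrapped for Thursday, since recovery can be slow even with your variant's off wavelength. Exclude runs with sluggish baselines.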